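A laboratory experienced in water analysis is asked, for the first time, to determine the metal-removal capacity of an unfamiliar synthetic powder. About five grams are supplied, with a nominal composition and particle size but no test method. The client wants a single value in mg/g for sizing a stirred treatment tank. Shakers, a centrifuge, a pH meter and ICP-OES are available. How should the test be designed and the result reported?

Run a batch isotherm in the client's water and report the loading at their target effluent concentration. A well-mixed tank operates at its outlet concentration, so using the maximum capacity could badly undersize it.

First obtain the target metal, inlet concentration, discharge limit, pH, temperature and planned contact time, plus about 10 L of the water. Failing that, match its pH, hardness and salinity synthetically.

- Scout with 50 mg of well-mixed powder in 50 mL, checking removal, pH drift and whether the powder dissolves. Determine moisture on a separate 0.3 g.
- Measure uptake at 5, 15 and 30 minutes and 1, 2, 4, 24 and 48 hours in separate tubes. The late points reveal slow uptake or release as the solid changes. Release occurs only with some powders and conditions, so check the curve before treating an early value as conservative. If uptake falls beyond replicate scatter, label the peak as transient and use a contact time on the late plateau, unless the plant can reliably separate the solid before release begins.
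- Test six to eight doses in duplicate at the planned contact time, starting with 0.1 to 5 g/L and bracketing the discharge limit. Increase the volume rather than weighing under 20 mg, and hold pH within about 0.2 units.
- Include powder-free controls at the same final pH to reveal precipitation or wall losses, and metal-free blanks to reveal leaching.
- Centrifuge, filter at 0.2 µm, then acidify to 2% nitric acid for ICP-OES, measuring the powder's own elements too.

Calculate loading as q = (C₀ − C)V/m, with concentrations in mg/L, volume in litres and dry mass in grams. Interpolate at the target concentration, then confirm the predicted dose in a stirred 0.5 to 1 L batch, noting how easily the solid separates. Budget about 3.5 g overall, keeping the rest for repeats.

Report the result as “X ± U mg/g dry powder at a residual concentration of Y mg/L, after Z minutes at the stated pH and temperature in the supplied water.” Attach the curves, label any fitted maximum as unsuitable for sizing, and recommend a pilot trial to set the design margin.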